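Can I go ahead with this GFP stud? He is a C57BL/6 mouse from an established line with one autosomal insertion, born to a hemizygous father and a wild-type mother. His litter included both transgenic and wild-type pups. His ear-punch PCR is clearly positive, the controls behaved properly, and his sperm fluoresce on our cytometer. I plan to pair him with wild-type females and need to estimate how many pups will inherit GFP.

An ear-punch band comes from all the DNA in the tissue, including that of blood-derived cells. In marmosets, whose littermates share fetal circulation, those cells can carry a sibling's transgene, and even a non-carrier's sperm may fluoresce. Your stud is a mouse, and mouse littermates normally have separate circulations, so the band reflects his own genotype.

Go ahead and pair him. His parentage makes him hemizygous, so expect about half the pups to inherit GFP, whatever fraction of his sperm glows. Genotype them by routine ear-punch PCR.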